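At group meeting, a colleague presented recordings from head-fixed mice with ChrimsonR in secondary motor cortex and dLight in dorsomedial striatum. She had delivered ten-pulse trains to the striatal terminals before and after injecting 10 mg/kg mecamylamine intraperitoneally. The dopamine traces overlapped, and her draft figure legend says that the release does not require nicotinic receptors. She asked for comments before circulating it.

Most people would start with that injection, but it cannot support her legend. Systemic dosing can spare optogenetically driven corticostriatal dopamine even when it greatly weakens visual responses, whereas local delivery can remove over half of that same optogenetic signal. She should implant optofluid cannulas, record a baseline, infuse 0.6 µL of 2 µg/µL mecamylamine over 10 minutes at the recording site, and repeat the trains. She should then compare post-infusion/baseline peak ratios against saline within mice. Until that is done, nicotinic dependence remains an open question.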